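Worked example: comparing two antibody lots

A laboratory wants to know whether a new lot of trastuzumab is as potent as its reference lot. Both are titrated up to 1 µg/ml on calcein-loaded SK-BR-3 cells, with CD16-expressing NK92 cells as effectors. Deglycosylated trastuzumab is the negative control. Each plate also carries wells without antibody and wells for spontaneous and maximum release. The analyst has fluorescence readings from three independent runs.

These readings arise when antibody on the target engages CD16 and the effector lyses the cell. With primary CD56+ effectors, which are very sensitive, even deglycosylated trastuzumab can drive substantial killing and must be treated as a weakened antibody. Here the effectors are NK92 cells, which need far more antibody and are not expected to respond to it over this range. It is therefore a suitable negative control. Confirm as usual that it matches the wells without antibody, calculate specific lysis, fit four-parameter logistic curves, and compare the two lots' EC50 values.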